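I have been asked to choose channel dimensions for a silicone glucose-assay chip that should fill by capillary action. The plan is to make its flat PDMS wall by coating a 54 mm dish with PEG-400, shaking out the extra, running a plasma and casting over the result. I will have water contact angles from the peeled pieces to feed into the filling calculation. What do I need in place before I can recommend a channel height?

My angles will come from a skin that the plasma forms on the PEG and the silicone picks up. If I only shake the dish out and leave more than about 50 μm, that skin will be incomplete. I would be entering roughly 115° into the calculation and rejecting a chip that might have filled.

So I need an hour of vacuum draining, with the dish facing down at about 35°. I'll weigh it empty and again afterward, and keep draining until it holds no more than 3.4 mg/cm², or 30 μm. Could I just use less PEG? That might not be enough. The benefit could come from the skin resting on the floor or from pumping away gas or water. That isn't settled, but vacuum draining works regardless.

Next come 10 minutes of 50 W argon, about 200 nm of ethylene plasma polymer and 15 more minutes of argon. Casting on the closed, matte skin should give around 20° or less.

Since wetting weakens over months, I'll size the channels from fresh pieces made this way and specify use within a week.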